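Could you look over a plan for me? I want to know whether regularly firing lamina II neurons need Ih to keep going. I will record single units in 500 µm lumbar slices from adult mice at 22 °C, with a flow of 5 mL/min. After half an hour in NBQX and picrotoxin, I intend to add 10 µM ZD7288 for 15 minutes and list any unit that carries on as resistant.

Extend the ZD7288 application to 90 minutes. In this preparation, 10 µM can take well over an hour to block Ih almost completely, so a unit firing at 15 minutes may be running on the current that remains.

Take your control rate from the last five minutes in NBQX and picrotoxin, and leave both in the bath. Measure again at minutes 85–90 of ZD7288, scoring 20% of control or less as inhibited. Silencing supports a need for Ih without proving it, so include equally long vehicle recordings for rundown. Draw up your resistant list from that final window.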